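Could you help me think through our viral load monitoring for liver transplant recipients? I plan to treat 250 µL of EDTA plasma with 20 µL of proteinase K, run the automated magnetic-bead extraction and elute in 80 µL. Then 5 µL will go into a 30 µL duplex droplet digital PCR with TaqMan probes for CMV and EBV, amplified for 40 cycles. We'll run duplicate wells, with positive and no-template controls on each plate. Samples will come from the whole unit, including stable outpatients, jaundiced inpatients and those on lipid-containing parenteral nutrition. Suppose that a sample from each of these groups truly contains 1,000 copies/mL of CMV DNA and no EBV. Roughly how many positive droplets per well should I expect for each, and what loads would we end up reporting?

Proteinase K and lysis buffer release the viral DNA, which binds to the beads while proteins, lipids and pigments are washed away. Droplet PCR then counts positive partitions at the endpoint, so a somewhat less efficient reaction usually gives the same count.

At 1,000 copies/mL, your 250 µL of plasma contains 250 copies. Taking 5 µL of the 80 µL eluate puts about 16 copies in each well at full recovery, nearly all in separate droplets. Allowing for extraction losses and unread reaction volume, expect roughly 10 CMV-positive droplets per well.

Could bilirubin or infused lipid change that in the inpatients? Enough would have to survive the washes to disrupt the emulsion or push positive droplets below the threshold. That is unlikely after bead purification, especially with eluate making up only a sixth of the reaction, so I would expect the same counts in all three groups.

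To report the load, multiply copies/µL of reaction by 1,920, which is 30/5 × 80/0.25. Full recovery gives 0.52 copies/µL, or 1,000 copies/mL. An illustrative recovery of 70 to 90% gives 700 to 900 copies/mL, and unread droplets cost only precision. Pooling the duplicates gives about 20 positives, with a counting CV of roughly 20 to 25%.

All three samples should therefore come out near 3 log10 copies/mL for CMV, with individual results mostly around 500 to 1,200, and EBV not detected.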